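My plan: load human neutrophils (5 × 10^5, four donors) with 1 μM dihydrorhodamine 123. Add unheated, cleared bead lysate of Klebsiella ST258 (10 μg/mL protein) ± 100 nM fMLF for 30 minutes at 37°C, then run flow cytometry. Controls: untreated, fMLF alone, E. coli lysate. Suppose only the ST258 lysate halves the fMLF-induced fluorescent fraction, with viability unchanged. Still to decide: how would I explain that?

Your probe reports oxidation driven by hydrogen peroxide and peroxidase, so a dimmer cell could be making less oxidant or losing it before detection. Unheated lysate will contain catalase, and if that removed enough peroxide, you would see fewer positive cells with normal viability and an intact oxidase.

The dose makes that less likely. At a rough 10–100 catalase units per milligram of crude protein, you are adding 0.1–1 unit per millilitre, which clears extracellular peroxide over several minutes to an hour. That competes poorly with oxidation in and immediately around a neutrophil, and deliberate scavenging usually takes hundreds of units per millilitre. Your E. coli lysate also brings catalase and does nothing, so ST258 would need considerably more activity.

Bacterial formyl peptides could also desensitize the fMLF receptor, but E. coli supplies those too, and substantial stimulation should show in your lysate-only tubes. Bear in mind, though, that fMLF gives a modest signal, so a small shift across the gate can halve the positive fraction without halving oxidant output. Report median fluorescence alongside it.

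I would explain the result as most likely showing that a component of ST258 lysate, absent or less active in your E. coli preparation, dampens the fMLF-induced oxidative response without killing the cells. It would not identify the component or show direct inhibition of NADPH oxidase. Before naming a mechanism, compare heated lysate and test both lysates in a cell-free peroxide, peroxidase and probe mixture, which would also check the scavenging estimate.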